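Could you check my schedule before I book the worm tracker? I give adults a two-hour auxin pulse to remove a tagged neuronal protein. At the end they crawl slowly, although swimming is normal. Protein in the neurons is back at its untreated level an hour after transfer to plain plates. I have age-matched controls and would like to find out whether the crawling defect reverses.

Most people would take removal as the low point and follow crawling back towards control speed, and that is appropriate here. It becomes misleading when protein stays depleted long after washout, giving slower-responding behaviours time to fail. Your protein is fully restored within an hour, so there is no extended shortage to drive such a decline.

Book the tracker for removal, a few hours afterwards and the following day. At each session, divide the treated worms' mean speed by that of your controls. A ratio returning to about one supports reversal of the defect.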